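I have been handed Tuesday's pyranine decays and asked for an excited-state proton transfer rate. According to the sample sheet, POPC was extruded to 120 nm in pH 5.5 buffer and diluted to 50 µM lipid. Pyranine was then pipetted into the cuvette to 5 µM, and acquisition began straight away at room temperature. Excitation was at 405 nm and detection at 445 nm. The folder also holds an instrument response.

Do the vesicles change what I should expect? They would if the signal came from dye sealed inside them, with the outside dye removed. In a lumen this size, pyranine faces tens of millimolar inner-leaflet lipid, and its transfer rate can fall by about half, probably because it interacts with the membrane.

Here, though, the dye went in after the vesicles had closed. Pyranine is highly charged and will not cross intact bilayers appreciably during a short measurement. It is in the outer buffer, where the available lipid is about a thousand times more dilute. The ordinary bulk-water treatment is appropriate.

I will start the rate at 9 ns⁻¹, corresponding to about 110 ps, and let it float while fitting the initial decay convolved with the instrument response. The long tail comes from recombination, so I will handle it separately, multiplying the intensity by exp(t/τ) with τ ≈ 5.5 ns. Then I will report the fitted value as the rate for pyranine in the surrounding buffer.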